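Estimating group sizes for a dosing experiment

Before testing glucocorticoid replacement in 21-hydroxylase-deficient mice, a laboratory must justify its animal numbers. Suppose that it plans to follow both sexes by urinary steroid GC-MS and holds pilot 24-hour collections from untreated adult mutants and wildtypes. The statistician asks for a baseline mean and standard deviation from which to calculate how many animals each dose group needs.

Base the calculation on tetrahydroprogesterone bearing three extra hydroxyls, provisionally assigned to carbons 6, 11 and 16. This metabolite is elevated in mutants of either sex. Adult mice lack adrenal CYP17A1 and extensively hydroxylate the progesterone that builds up, so endpoints borrowed from human metabolism overlook it. Tetrahydrocorticosterone offers support in females alone. Even healthy males have no detectable signal, and larger groups cannot remedy that.

Locate the peak by comparing full scans of pilot mutants and same-sex wildtypes, including unidentified compounds. Its methyloxime-trimethylsilyl derivative has a calculated mass of 683, with predicted fragments at m/z 652 and 562. Inspect the entire spectrum and retention index, since tetrahydrocortisol is an isomer, and integrate an ion actually observed. Values remain semiquantitative without an authentic standard.

Give the statistician separate means and standard deviations for males and females. The marker rests on one line at one age, and its response to treatment is unknown. Confirm that it follows plasma progesterone during dosing before committing to the full experiment.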